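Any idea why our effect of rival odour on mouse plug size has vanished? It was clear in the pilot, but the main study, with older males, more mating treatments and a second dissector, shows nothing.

My best bet is that the extra treatments and second dissector have buried an effect that the pilot overestimated, as small studies with clear results often do. I would check these in order.

1. The mating treatments may dilute it, since mating order, recent ejaculation and time before collection can all affect plug size. Analyse only the trials matching the pilot, ideally each male's first mating. If any females mated with two males, treat individual masses from double plugs as missing, since even a cleanly separated piece can hold both males' material in bank voles, and possibly in mice.
2. The pilot may have been lucky. Compare effect sizes and confidence intervals. If the main interval includes both zero and the pilot estimate, the result is inconclusive.
3. The dissectors may trim or blot differently. Plot mass by person and treatment, include dissector in the model, and have both process some spare plugs blind.
4. Older males may respond less, especially after long exposure to neighbours' scent, which also compromises controls. Look for an interaction between age and odour, and check where controls were housed.

Start with one plot of the pilot beside the matching trials from your original dissector. If the effect returns, suspect treatments or technique, though that comparison is exploratory. Otherwise, age or chance is likelier.

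If it stays unclear, repeat just odour versus control with males of the pilot's age, separately housed controls, one blinded dissector and a fixed collection time, powered for half the pilot effect.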